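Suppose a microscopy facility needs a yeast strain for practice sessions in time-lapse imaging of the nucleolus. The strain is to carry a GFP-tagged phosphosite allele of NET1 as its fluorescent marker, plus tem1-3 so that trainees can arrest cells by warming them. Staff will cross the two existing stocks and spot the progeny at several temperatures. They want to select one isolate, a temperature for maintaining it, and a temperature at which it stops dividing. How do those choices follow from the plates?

Test the very isolates that will go under the microscope, with the GFP in place. The reason follows from what makes a spot grow.

Growth at a given temperature reflects the whole genotype. Here that includes tem1-3, the phosphosite substitutions, GFP, any other variants inherited from the parents, and the interactions among them. Comparing a double mutant with the tem1-3 parent therefore measures the combined effect of everything that differs between them.

That becomes a problem when someone assigns the difference to the substitutions alone. In W303, untagged net1-6cdk suppresses several heat-sensitive mitotic exit mutants, whereas a Myc-tagged version is briefly reported to worsen two. The tag or a hidden strain difference could be the cause, and whether GFP does anything similar isn't established. A claim about the sites would require an untagged allele, with the tagged one beside it in the same background.

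The facility, however, needs only to predict how one fluorescent isolate will behave. Every contribution to its growth on the plate will still be present in the practice sessions. The combined effect is thus exactly the quantity wanted, whatever produces it. An untagged strain would lack the marker and might have different temperature limits.

The ordinary procedure follows from this.

1. Cross the existing stocks, let the spores grow at 23°C, and identify progeny carrying both alleles.

2. Grow those isolates at 23°C and spot tenfold dilutions beside both parents across a range of temperatures. Don't assume that they share the tem1-3 parent's limits.

3. For each isolate, find a temperature that gives healthy growth and one that prevents it.

4. Confirm under the microscope that the preferred isolate has a usable signal and arrests when warmed.

5. Freeze it, and record the temperatures as properties of that strain under its full genotype.

Proceed with the existing tagged stock, and choose the isolate and both temperatures from its own progeny's plates.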